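Seeing a gene rise in zebrafish larvae after days in a kinase inhibitor, a hasty reader would decide that the kinase represses it. But the gene may have fallen first. Inhibition can lapse despite daily dosing, possibly because feedback supplies extra kinase.

The same reader might pass mutant mice as well coordinated because they match normal mice on a turning rod. If they have ridden it before, practice may be concealing their impairment. Drug and rod alike have less impact on a subject with a history of exposure.

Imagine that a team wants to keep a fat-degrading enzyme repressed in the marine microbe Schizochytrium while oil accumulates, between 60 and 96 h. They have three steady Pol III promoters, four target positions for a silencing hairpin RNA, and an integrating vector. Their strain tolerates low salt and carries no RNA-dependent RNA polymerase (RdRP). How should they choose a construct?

Here too, the effect is wanted after long exposure, when responses have often ebbed. A four-day culture resembles the long-dosed larva or the seasoned mouse, so a convenient first-day screen would flatter the constructs and could cost oil.

Hairpin silencing in Schizochytrium does weaken during a run, even with a steady promoter. The cells need not be adapting, though. They may simply lack RdRP's amplification, which suggests a repair: the fission yeast enzyme steadies silencing and adds about 20% at 96 h. Until late data exist, the team should treat an early 80% as roughly 60–67%. They should then compare constructs with and without RdRP, measure target mRNA at 24, 60 and 96 h in three independent transformants, and rank them on the last two samples.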